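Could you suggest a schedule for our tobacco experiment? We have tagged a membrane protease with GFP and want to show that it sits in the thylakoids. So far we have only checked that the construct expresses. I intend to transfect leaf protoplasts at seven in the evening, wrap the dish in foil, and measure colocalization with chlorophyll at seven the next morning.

Keep those hours, but prepare two dishes and wrap only one. Foil permits chloroplast import yet can leave a thylakoid protein waiting in the stroma. Raise the tobacco with lights on from seven in the evening until seven in the morning, and give the unwrapped dish that same illumination, holding both at 22 °C. Include a soluble stromal marker in each condition. If light shifts only the protease onto chlorophyll, trust the unwrapped dish. The precedent is a single Arabidopsis protein, so your wrapped dish checks whether it applies here.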